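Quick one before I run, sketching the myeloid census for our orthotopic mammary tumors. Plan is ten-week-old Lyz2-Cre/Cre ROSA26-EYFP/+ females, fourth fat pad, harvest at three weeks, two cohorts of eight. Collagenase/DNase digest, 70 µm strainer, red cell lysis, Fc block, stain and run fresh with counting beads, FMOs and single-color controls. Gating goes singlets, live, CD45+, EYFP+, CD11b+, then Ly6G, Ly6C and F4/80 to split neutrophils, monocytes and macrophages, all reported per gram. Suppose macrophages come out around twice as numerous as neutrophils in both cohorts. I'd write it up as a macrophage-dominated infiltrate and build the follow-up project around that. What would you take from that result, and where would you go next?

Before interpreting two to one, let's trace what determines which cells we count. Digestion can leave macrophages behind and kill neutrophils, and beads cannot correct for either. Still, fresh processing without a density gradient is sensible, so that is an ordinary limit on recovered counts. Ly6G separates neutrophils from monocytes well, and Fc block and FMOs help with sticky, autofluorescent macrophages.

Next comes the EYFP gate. It preserves the ratio only if both cell types are labeled about equally. Lyz2-Cre marks most neutrophils in healthy blood and spleen, but can we carry that into a tumor? A cell needs time to recombine the reporter and build up EYFP, and tumors can draw young neutrophils rapidly from the marrow, while macrophages live much longer. Two Cre copies do not guarantee that the young cells catch up. If neutrophils passed the gate half as often as macrophages, equal populations would give exactly our two to one, in both cohorts. Labeling results are mixed between laboratories, so this is a risk we need to check in these tumors.

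I would hold the claim of macrophage dominance and regate the same files from live CD45+ CD11b+ cells, defining each population by surface markers alone. Then we measure the EYFP-positive fraction within each tumor population, since good labeling in blood would not settle it. If many Ly6G+ cells are EYFP-negative and the gap closes, the reporter made the result. If macrophages still lead without that gate, we can build the follow-up around them.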